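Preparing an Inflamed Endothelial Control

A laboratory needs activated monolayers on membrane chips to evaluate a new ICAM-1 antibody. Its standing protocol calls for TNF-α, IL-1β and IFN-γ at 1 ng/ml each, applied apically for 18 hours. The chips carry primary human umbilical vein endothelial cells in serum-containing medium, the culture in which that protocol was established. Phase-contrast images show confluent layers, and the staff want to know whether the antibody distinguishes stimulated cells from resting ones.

The natural first choice is to follow the standing protocol, and here that choice is correct.

A nanogram dose becomes a problem when it is carried over to serum-free, stem-cell-derived EECM-BMEC-like monolayers on nanomembrane chips. In those cultures, an overnight mixture of about 10 pg/ml per cytokine is enough for activation, about 25 pg/ml breaks most barriers, and 50 to 100 pg/ml can cause cell loss. They need a titration upward from about 1 pg/ml, with coverage established before other readouts are trusted. This laboratory, however, is using umbilical vein cells in serum, at a dose established for those very conditions. Nothing is being borrowed from a different culture, so a new picogram series is unnecessary.

The procedure is the usual one.

1. Assign replicate confluent chips to cytokine and vehicle groups. Reserve additional chips for an isotype control and for a trusted ICAM-1 antibody.
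2. Dilute the cytokines to 1 ng/ml each in warm growth medium, and prepare matching medium with carrier alone.
3. Replace the apical medium and incubate for 18 hours.
4. Give the cultures their routine look under the microscope, then rinse gently.
5. Fix, block and stain according to the antibody supplier's instructions, including a nuclear counterstain.
6. Image matching positions on every chip with identical settings, avoiding saturated pixels.
7. Subtract background and average the fields within each chip. Divide each stimulated chip's intensity by the mean of the same-day vehicle chips, treating the chip as the replicate.

The new antibody is suitable for this purpose if stimulated cells are clearly brighter than resting cells, the isotype control stays dim, and the pattern agrees with the trusted antibody. If only the trusted antibody shows induction, adjust the new antibody's dilution or fixation conditions.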